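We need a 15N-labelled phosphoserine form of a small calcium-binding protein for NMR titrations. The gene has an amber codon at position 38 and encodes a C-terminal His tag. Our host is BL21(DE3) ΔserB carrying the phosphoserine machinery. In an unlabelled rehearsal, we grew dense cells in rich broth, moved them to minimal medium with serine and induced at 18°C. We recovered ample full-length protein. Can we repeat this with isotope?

Start from the three fates of a ribosome at the amber codon. It inserts phosphoserine at rate p, accepts a near-cognate tRNA at rate m, or terminates through release factor 1 (RF1) at rate t.

The full-length share of chains is therefore (p + m)/(p + m + t). Among those chains, the share made with phosphoserine is p/(p + m).

In a host lacking RF1, t is nearly zero. If dense, cold culture lowers p, waiting ribosomes eventually misread, and abundant product can be mostly unmodified. Such hosts need low-density growth in complete labelled medium and warm expression.

BL21(DE3) ΔserB, however, retains RF1, so t greatly exceeds m. Failures mostly end at residue 37, without the tag. Misreading alone would supply little protein, so your ample yield points to successful incorporation.

Go ahead with the dense culture, transfer it to 15N medium and induce at 18°C. Keep supplying serine, labelled if you need those signals. Nickel purification will remove the fragments. Confirm the product by Phos-tag gel and intact mass, since phosphate can still be lost after translation.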